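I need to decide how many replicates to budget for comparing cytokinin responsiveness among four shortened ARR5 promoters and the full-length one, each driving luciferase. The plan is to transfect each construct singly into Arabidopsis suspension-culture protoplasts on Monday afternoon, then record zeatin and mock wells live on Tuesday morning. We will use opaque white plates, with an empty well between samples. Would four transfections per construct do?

Light leaking from bright neighbours would be the obvious concern, but opaque walls and spacing take care of it.

Replicate numbers depend on effect size, and this plan leaves the reporter running long before the stimulus. Whatever piles up in that interval can dwarf the induced portion. Repeating the measurement then buys precision very slowly, because the difference is tiny beside the background.

By Tuesday, even the full-length promoter will show little induction, probably masked by accumulated luciferase. A deletion that destroys responsiveness could look much like one that spares it, so I would map the wrong region or none.

I'll fix the signal before counting tubes. Readings should start about six hours after transfection, with 1 µM trans-zeatin or mock at seven and ten hours of recording afterwards. The unassisted reporter is weak even on that timetable, so I'll add 1 µg of the B-type regulator plasmid ARR2 to 3 µg reporter, remembering that I'm then mapping an ARR2-assisted response. Altered promoters may prefer a later start, so I'll pilot six against eight hours. On that basis, I'll budget four to six transfections per construct.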